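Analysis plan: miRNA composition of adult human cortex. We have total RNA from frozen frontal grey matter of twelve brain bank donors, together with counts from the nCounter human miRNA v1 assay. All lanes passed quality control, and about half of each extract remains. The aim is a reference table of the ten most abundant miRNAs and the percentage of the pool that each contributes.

Percentages taken straight from these counts could put the wrong miRNA first and overstate all the others. Cortex is rich in miR-124, which the v1 assay can miss. Omitting a species with share f inflates the rest by 1/(1 − f), so losing half the pool doubles them. Confirming our top ten would not expose this.

We will therefore list expected cortical miRNAs and look each up in the probe list and unfiltered counts. The remaining RNA will go to qPCR for miR-124, other expected species near background, at least two anchors measured well on both platforms, and a few comparison miRNAs. After positive-control normalization, we will check that fold differences between donors agree across platforms.

For any abundant species missed, we will calculate, per donor and anchor:

Estimated counts = anchor counts × 2^(Cq of anchor − Cq of target).

The mean across anchors, labelled qPCR-derived, will replace the failed reading before we recompute totals, shares and ranks. We will report the spread between anchors and treat percentages as approximate. Because evidence for this gap is limited, we will also run synthetic miR-124 on the panel.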